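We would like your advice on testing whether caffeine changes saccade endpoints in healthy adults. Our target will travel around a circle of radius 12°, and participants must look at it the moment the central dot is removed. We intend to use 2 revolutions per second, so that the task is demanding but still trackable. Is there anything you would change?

Change the speed. At your setting, saccades lose nearly half their amplitude and its scatter doubles, with or without any question of caffeine. Being trackable doesn't prevent this. Linear speed appears to govern the loss, so pilot a ceiling near 20°/s, which on your circle is 0.26 rev/s. Confirm gain (amplitude divided by radius) against stationary trials mixed into each session, blanking the target at saccade onset and retaining short saccades. The slower speed protects amplitude only, so test caffeine's effect on direction as a separate outcome.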